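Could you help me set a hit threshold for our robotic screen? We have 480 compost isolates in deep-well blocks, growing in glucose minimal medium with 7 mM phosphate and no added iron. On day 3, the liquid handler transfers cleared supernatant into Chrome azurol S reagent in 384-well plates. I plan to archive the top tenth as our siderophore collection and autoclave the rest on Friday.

A cutoff applied on Friday could label some of your best producers as failures. Certain bacteria look negative on glucose yet secrete abundantly on succinate, while others do the opposite. No threshold can recover production that never occurred.

Stamp saline-washed precultures into parallel blocks containing either 20 mM glucose or succinate, with 5 mM benzoate as a third substrate if deck space allows. Harvest on days 3, 5, and 9.

Before that run, try a handful of isolates at both 7 and 70 mM phosphate, logging growth and final pH. Scarce phosphate can depress yield substantially. If 70 mM does better, program a fivefold water dilution for supernatants and blanks, with desferrioxamine B standards in matching diluted medium. Confirm that those blanks behave like water, and reserve low phosphate for signals lost on dilution.

From stable 630 nm readings in the linear range, compute (blank − sample)/blank, convert to equivalents, and correct for dilution. Archive by each isolate's maximum, including near ties. Give poor growers another medium before autoclaving anything.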